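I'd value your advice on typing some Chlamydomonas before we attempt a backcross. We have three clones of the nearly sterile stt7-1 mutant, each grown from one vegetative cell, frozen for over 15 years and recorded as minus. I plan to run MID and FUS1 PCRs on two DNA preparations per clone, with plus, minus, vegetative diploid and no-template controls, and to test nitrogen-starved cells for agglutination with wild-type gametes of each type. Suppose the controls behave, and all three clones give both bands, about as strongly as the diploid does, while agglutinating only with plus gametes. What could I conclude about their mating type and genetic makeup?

I'll follow the two markers from the founding cell. Could MID and FUS1 come from different cells in a mixed stock? Each clone began as one cell, so all three would need later contamination. Bands as strong as the diploid's suggest substantial plus template, although endpoint PCR is only roughly quantitative. That many plus cells should agglutinate with the minus tester, and none do, so a mixture is unlikely.

Through extraction and PCR, stray DNA could add FUS1, but two preparations agree and the minus and no-template controls are clean. Both sequences therefore seem to come from the same cells. On nitrogen starvation, MID switches on the minus programme and suppresses the plus one, so FUS1 stays in the DNA without showing in behaviour.

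I'd conclude that the clones are phenotypically minus, as recorded, but carry both mating-type sequences, most likely as plus/minus diploids or aneuploid derivatives. Two markers cannot distinguish full diploidy from an extra chromosome 6 or a duplicated mating-type region, or date the change. I'd measure DNA content against haploid and diploid controls before crossing to a plus strain, because triploid zygotes would give few viable progeny, which could explain the near sterility.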